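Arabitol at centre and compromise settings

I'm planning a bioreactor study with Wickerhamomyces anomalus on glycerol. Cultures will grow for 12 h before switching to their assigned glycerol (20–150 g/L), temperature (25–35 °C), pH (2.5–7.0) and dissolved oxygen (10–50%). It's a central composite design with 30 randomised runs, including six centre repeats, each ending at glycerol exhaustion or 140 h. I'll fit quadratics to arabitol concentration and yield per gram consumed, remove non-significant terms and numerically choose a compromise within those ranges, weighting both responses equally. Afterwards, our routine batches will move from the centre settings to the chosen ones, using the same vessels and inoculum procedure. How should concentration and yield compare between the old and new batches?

The new batches will most likely give a higher arabitol concentration, and probably a better yield per gram of glycerol consumed as well. The size of each gain has to come from your data.

Your centre settings, about 85 g/L glycerol, 30 °C, pH 4.75 and 30% dissolved oxygen, are simply the midpoints of wide ranges and are unlikely to be the best combination. More glycerol supplies more carbon and tends to favour polyol formation. Conditions that divert carbon from biomass into arabitol raise both responses, so they should largely improve together. Where they conflict, equal weighting will leave each somewhat short of its own maximum, and yield could stay near its old value.

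A quadratic will only approximate the culture over such ranges, especially where growth falters at low pH or glycerol remains at 140 h. To reverse the comparison, however, the error would have to exceed the whole predicted advantage over the centre. That is mainly a risk if the centre is already nearly optimal, in which case you would see little difference. Broad trends are well supported by 30 randomised runs, you are staying within the tested ranges, and the six centre repeats give you both a measured baseline and a lack-of-fit test. Keeping the same vessels and inoculum procedure should let those trends carry over.

Expect an improvement in routine batches, perhaps a little smaller than the fitted optimum predicts.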